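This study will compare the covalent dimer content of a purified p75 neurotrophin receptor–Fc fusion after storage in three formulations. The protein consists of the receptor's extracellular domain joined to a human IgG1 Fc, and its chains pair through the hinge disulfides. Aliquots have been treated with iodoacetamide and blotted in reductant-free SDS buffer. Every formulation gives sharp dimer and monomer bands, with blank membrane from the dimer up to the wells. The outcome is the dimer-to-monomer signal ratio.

We will quantify the existing blots and keep reductant-free buffer for all replicates. For each lane, we will subtract local background, confirm that both bands fall within the detector's linear range, and divide dimer signal by monomer signal. Formulations will be compared on the same membrane, with equal loading and heating. A fully reduced aliquot, run several lanes away, will confirm that the upper band is disulfide-linked.

Omitting reductant becomes a problem when protein runs as a smear and the monomer band is depleted. The membrane-bound C-terminal fragment of p75 can behave this way, probably by aggregating, and is then better prepared in 1% β-mercaptoethanol, which its transmembrane Cys257 bond tolerates. Our fusion lacks that region, and its lanes contain discrete bands with nothing above them, so there is no smear to clear. Adding reductant could instead cleave the exposed hinge disulfides and create the very monomer we are trying to measure.

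Ratios will be reported as comparisons among identically handled aliquots, and the methods will specify that the sample buffer contained no reducing agent.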